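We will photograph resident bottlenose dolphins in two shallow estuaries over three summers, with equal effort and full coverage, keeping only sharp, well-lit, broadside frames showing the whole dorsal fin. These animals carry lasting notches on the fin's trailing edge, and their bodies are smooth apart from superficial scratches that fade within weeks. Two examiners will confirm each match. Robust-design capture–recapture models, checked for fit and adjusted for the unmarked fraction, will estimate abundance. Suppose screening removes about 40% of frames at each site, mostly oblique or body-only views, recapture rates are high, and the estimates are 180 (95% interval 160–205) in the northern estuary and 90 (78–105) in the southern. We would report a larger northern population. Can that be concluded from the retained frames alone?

Losing 40% of the frames sounds like a lot, so let's see what goes with them. The model needs just one good photograph of a dolphin per sampling occasion. If you took five frames of an animal and losses were independent, you would lose all five about 1% of the time. Real losses will cluster, but your high recapture rates suggest that plenty of identifications survive.

Could the rejected views identify animals that the fins miss? They might if the bodies carried lasting marks, but scratches that fade within weeks cannot link three summers. The durable information is on the trailing edge, which your retained frames show best. Oblique views would mainly add doubtful matches, and clean-finned animals are covered by the unmarked adjustment.

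Next I'd wonder about a new notch turning one dolphin into two catalogue entries. With sharp images and two examiners, that should be uncommon, and explaining the gap would require about half the northern estimate to be duplicates. That sits badly with high recapture rates, especially as abundance is estimated within each season, leaving little time for fins to change.

What about southern dolphins that escape the camera? You would need about 90 more, as many again as you estimated. These are residents in shallow, fully covered water, with equal effort and similar rejection rates at both sites. Some uneven detection could slip past the fit checks, but hiding half of just one population is not credible.

That leaves sampling error. The northern lower limit of 160 is still about one and a half times the southern upper limit of 105, and the ratio is about two, with a rough interval of 1.6 to 2.4.

So yes, the retained frames are enough. Report the larger northern population as planned.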